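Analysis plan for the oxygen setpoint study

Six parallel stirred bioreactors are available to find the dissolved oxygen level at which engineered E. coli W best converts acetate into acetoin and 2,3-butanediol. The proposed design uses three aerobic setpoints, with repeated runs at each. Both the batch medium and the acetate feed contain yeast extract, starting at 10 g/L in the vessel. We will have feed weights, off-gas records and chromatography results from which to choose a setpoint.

The main amendment is to remove yeast extract from both vessel and feed. Cells can grow well on it and make almost as much diol without acetate as with it, so the original design could simply find the best oxygen level for converting extract. Control vessels would detect this, but getting acetate into product takes a different medium.

1. Prepare buffered mineral medium with trace metals, 5 g/L acetate and 0.88 g/L aspartate.

2. Include, in mg/L, thiamine 4.5, nicotinic acid 7.5, pantothenate 6.8, pyridoxine 1.75, riboflavin 0.53, biotin 0.075 and folate 0.05. Omitting vitamins can cost about half the yield in a reactor, even when flasks barely respond.

3. Compare the current host with an ldhA adhE deletion derivative in flasks. The derivative is our preferred candidate even though all setpoints are aerobic.

4. Test zero, half, full and double aspartate, each with and without acetate. Keep the lowest dose that sustains net production. Doubling should raise only the background.

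5. Passage precultures twice in production medium. Wash exponentially growing cells, inoculate at OD600 0.5, and hold at 30°C and pH 7.

6. As acetate runs low, pulse it back to 4 g/L. Add no further aspartate, which is needed only at the start, and verify that diols keep accumulating after it disappears.

7. Pair each setpoint with an acetate-free vessel. Sum acetoin and butanediol, because their proportions shift, and work in masses to allow for feeding and sampling.

8. Rank setpoints by (diol mass with acetate − diol mass without) / mass of acetate consumed.

Our planning range is 0.07–0.09 g/g. Anything above the theoretical 0.37 g/g will trigger a search for other carbon sources or measurement errors. The recipe rests on limited replication without isotope tracing, so we will report the checks in steps 4 and 6 with the ranking.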